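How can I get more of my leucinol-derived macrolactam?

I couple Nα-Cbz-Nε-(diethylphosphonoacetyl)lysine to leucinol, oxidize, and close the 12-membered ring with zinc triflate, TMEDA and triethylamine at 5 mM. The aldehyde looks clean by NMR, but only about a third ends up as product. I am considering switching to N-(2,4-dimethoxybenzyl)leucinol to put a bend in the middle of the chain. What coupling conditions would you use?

Keep plain leucinol and put the dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen. The leucinol nitrogen ends up on the aldehyde's α-carbon, and Dmb there can abolish closure. Crowding probably outweighs whatever folding you gain. On the ε-nitrogen, it leaves the aldehyde accessible, and roughly 80% is a reasonable expectation.

You will need to go back to Nα-Cbz-lysine, because Dmb goes on before the phosphonoacetyl group. Stir it with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol overnight at 40 °C. Acylate the collected solid with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane, then couple leucinol using PyAOP and DIPEA.

Oxidize and cyclize as you do now, adding the aldehyde over two hours. Verify the monomer by mass and the E-alkene by its roughly 15 Hz coupling. Dmb and Cbz then leave together in 9:1 TFA/thioanisole after four hours at 50 °C.

Direct evidence on the central placement is limited. If you want to test it, use a few milligrams and watch for lingering aldehyde.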